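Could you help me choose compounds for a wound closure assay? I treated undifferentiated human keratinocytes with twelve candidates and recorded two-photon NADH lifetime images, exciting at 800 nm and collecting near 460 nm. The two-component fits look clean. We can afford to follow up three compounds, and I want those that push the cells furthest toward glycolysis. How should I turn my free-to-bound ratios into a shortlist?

Reacquire before ranking. Even undifferentiated keratinocytes are rich in keratin, whose blue fluorescence interferes sharply from about 780 nm. Its lifetime, about 1.5 ns, passes for bound NADH in a clean fit, and it overlaps mitochondria too closely to mask. A compound that merely lowers keratin could top your shortlist.

1. Sweep excitation from 725 to 810 nm on NADH, keratin, their mixture, your cells and fibroblasts. A rise toward 1.5 ns in your cells but not fibroblasts suggests keratin.
2. Reimage every treatment at one wavelength below that rise, within 720–750 nm, keeping your emission filter. This matters most.
3. Fit two exponentials convolved with the instrument response. From amplitudes a and lifetimes τ, calculate τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), and rank provisionally by shifts toward shorter values. Label a₁/a₂ an apparent ratio.
4. Immunoblot for keratin after each treatment. If feasible, silence keratin 14 alongside a non-targeting control.

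Some keratin signal will remain, and silencing can itself alter metabolism, so these checks yield no correction factor. Favor compounds that shorten τm while leaving keratin abundance steady.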